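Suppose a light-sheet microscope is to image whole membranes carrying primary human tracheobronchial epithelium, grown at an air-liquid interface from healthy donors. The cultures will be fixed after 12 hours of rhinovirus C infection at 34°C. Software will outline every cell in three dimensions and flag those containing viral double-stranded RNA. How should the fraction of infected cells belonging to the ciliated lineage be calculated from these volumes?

Begin with what each label reports. FOXJ1 is a nuclear factor that switches on before cilia form, whereas an apical acetylated α-tubulin tuft requires cilia to be present at fixation.

Let L be the fraction of infected cells in the ciliated lineage, and t the fraction of those bearing tufts. Counting tufts yields L × t, which equals L only when t is 1. In these cultures, rhinovirus C replicates mainly in FOXJ1-positive cells, and only some are tufted. Tuft counting thus underestimates L, however good the optics.

It follows that both markers should be stained, with matched mocks, and each quantity measured separately:

L = infected FOXJ1-positive cells ÷ all infected cells

t = tufted, infected FOXJ1-positive cells ÷ infected FOXJ1-positive cells

The shortfall in t is inferred from uncounted images and is not consistent across laboratories, so check it by scoring both markers in the same cells. If tufted, FOXJ1-negative cells are common, substitute another lineage marker. Expect a high L with t below 1, and then report L as the lineage fraction, with t beside it.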